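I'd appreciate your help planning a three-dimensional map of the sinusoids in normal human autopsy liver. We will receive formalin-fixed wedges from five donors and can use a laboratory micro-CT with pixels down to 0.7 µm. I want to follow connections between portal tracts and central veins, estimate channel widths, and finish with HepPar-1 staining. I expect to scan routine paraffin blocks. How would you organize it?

A micro-CT image arises from differences in how neighboring materials affect X-rays, so a sinusoid appears only if it differs enough from the cells beside it. Unoptimized paraffin scans of liver show just the coarse layout. Freeze-dried, unstained liver shows sinusoids and some nuclei, though that comparison rests on appearance alone. Air may give better contrast than wax, but paraffin technique could account for some of the difference.

1. Keep part of each wedge in fixative so that both routes stay open.
2. Give paraffin a proper trial. Cut a narrow core, scan for hours to days, and apply drift correction and phase retrieval. Even liver nuclei can be resolved in wax, although that can take days on specialized equipment. Whether optimized wax equals drying remains an open question.
3. Section and stain that core, and see whether its sinusoids can be followed in the scan. This check decides the project, because what one lab achieves differs from the next.
4. If they can't be followed, cut an adjacent fixed piece about 3 mm across. Leave it for 24 hours in a mixture of 9.5 mL of 4% formaldehyde and 0.5 mL of glacial acetic acid.
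5. Wash it and take it through 50, 60, 70, 80, 90, 96 and 100% ethanol, allowing 30 minutes per bath. Omit eosin, since dried liver looks similar without it.
6. Snap-freeze in liquid nitrogen, then lyophilize for 24 hours.
7. Scan it dry, at about 3.3 µm for the overall layout and 0.7 µm for cellular detail.
8. Rehydrate, embed in paraffin and stain. H&E morphology and specific HepPar-1 labeling are retained.

Measure each piece before processing and again when dry. The architecture appears largely preserved, but lengths drop to about two-thirds and volume to about 30%, as far as very few pieces can tell us. Report widths as those of processed tissue.

If the wax pilot lets you trace the network, use it for all five donors. If not, go with freeze-drying once your trial piece shows better detail and shrinkage you can accept.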